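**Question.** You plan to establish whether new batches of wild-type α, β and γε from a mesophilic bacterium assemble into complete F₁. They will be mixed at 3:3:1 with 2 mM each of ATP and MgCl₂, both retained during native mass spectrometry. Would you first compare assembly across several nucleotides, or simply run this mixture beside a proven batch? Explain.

**Model answer.** The test depends on a single ligand, which is risky when that ligand, or its site, has been modified to remove a function. Other functions may go with it. Thus a mutation intended to separate BRAF kinase dimers also weakens the binding of some drugs, inflating the apparent importance of dimers.

In one F₁, AMP-PNP or a catalytic arginine substitution similarly leaves nothing larger than α₂β₂γε, although assembly needs no hydrolysis. The evidence across laboratories is mixed, so incorporation of the third pair should be checked for each analogue or mutant.

That problem requires an altered ligand or site, and this experiment has neither. The subunits are wild type and ATP is their natural substrate. I would run the ATP mixture beside the proven batch and look for α₃β₃γε.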